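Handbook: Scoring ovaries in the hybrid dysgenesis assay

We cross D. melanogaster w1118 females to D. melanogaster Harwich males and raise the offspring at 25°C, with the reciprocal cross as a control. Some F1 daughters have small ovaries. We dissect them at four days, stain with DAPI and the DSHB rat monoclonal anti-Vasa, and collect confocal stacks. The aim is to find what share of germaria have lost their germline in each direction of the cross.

The standard practice is to call a Vasa-negative germarium empty, which fails if its germ cells make only a Vasa that the antibody cannot bind. That can happen in melanogaster–simulans hybrids, whose earliest stages have shown only simulans Vasa. This monoclonal misses that protein, so those flies require an antibody proven on both species. Our "hybrids" come from two melanogaster strains, so standard scoring is correct.

1. Keep the rat monoclonal, because it recognizes the Vasa inherited from either strain.
2. Inspect germaria from the reciprocal cross first, because clear signal there shows that the staining worked.
3. Examine every optical section before marking a germarium empty, since one plane can miss a lone germ cell.
4. Include small ovaries, and tally separately any too rudimentary to score, because choosing only large ones understates the loss.
5. Divide empty germaria by total germaria scored for each female, since germaria from one fly are not independent replicates.
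6. Compare the two crosses, recording the antibody and selection rule so that others can repeat the count.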